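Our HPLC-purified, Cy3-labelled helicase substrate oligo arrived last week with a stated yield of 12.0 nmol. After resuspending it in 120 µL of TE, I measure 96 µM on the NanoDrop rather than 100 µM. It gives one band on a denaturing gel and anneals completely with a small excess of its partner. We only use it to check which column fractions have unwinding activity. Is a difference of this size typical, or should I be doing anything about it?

Yes, that is typical, and you don't need to do anything about it. A 4% difference is within the combined uncertainty of the supplier's measurement and yours. A few ordinary things contribute:

- The stated yield is itself an absorbance estimate, made on a different instrument before the oligo was dried.
- Pipetting and NanoDrop readings can each be off by a percent or two, and a little material can stay on the tube wall.
- Your calculation may use a slightly different extinction coefficient from the supplier's, particularly if only one includes Cy3's small contribution at 260 nm.

The checks that matter have already passed. One band on a denaturing gel indicates that the labelled oligo is intact, and complete annealing means you won't have free labelled strand masquerading as unwound product. Your readout is also the fraction of substrate unwound within each lane, so a 4% change in concentration won't alter which column fractions you call active.

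Label the tube 96 µM and use that figure for dilutions. Keep the stock in a few aliquots at −20°C, protected from light, and anneal enough substrate to cover a whole purification so that the fractions are directly comparable. With the usual no-enzyme and heat-denatured lanes to mark the duplex and released strand, you're ready to screen.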